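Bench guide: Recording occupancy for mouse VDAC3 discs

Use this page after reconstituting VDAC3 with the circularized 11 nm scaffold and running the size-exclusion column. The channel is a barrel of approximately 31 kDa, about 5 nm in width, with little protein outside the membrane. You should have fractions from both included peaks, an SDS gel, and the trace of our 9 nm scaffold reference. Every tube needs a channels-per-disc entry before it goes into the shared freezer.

A pair of these barrels is wider than the bilayer that must hold it. Since the scaffold has a fixed length, a second channel enters by replacing lipid, and the familiar rule that earlier peaks contain more copies may fail.

1. Compare widths to see whether crowding applies. Subtract 2 nm from the nominal diameter to get a 9 nm bilayer. Copies that together reach or exceed this width, as two VDAC3 barrels do, should give an oval with little lipid.

2. Calculate what remains, using N = 2(A − nP)/a. The enclosed area A is 63.6 nm², n is the channel count, the footprint P is 19.6 nm² including the pore, and a is 0.6 nm² per lipid. Expect around 145 lipids for one channel and 80 for two, with deformation lowering the latter. Roughly 45 kDa leaves while only 31 kDa enters.

3. Enter "two, provisional" for the later peak and "one, provisional" for the earlier, because the lipid-rich single can be the wider particle. Support comes from only one protein and scaffold combination, and the mechanism is inferred. Large soluble fusions, roomy or expandable discs, and aggregates may follow the ordinary order.

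4. Never copy the reference's occupancy onto a peak at the same volume. Two-channel 11 nm discs can co-elute with one-channel 9 nm discs.

5. Store the peaks separately and count barrels in cryo-EM class averages of each. This step decides the final entry, as total particle masses may be too similar to help.

6. Run a gel with known amounts of both proteins for an independent check. With two scaffolds per disc, n = 2 × moles of channel/moles of scaffold.

7. Inspect the reference's diameter, lipid density and internal helix as well. Tight discs can shrink below nominal size and may change the channel's conformation.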